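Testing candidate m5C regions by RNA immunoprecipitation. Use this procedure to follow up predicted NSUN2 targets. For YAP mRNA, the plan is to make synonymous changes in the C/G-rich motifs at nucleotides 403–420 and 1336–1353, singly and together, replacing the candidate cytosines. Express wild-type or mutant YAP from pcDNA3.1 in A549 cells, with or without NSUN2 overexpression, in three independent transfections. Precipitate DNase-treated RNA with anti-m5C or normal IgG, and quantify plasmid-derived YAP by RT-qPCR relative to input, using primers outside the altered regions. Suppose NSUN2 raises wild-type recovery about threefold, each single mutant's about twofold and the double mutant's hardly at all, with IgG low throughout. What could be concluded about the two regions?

Let's follow one YAP transcript. It is made, folds, meets NSUN2 and may be methylated. The mark survives extraction and DNase treatment, and the antibody then captures the molecule wherever that mark sits. Mutation might change the transcript's abundance, but we account for that with input, while low IgG argues against general stickiness.

Could our mutant simply bind NSUN2 less well? It could, but NSUN2 generally recognises sequence and structure around the cytosine it modifies, so poorer binding there would still mean losing local methylation. To mislead us about location, these short regions, about 900 nucleotides apart, would have to act as docking sites for methylation elsewhere. Our assay cannot exclude that, but two local substrates more simply explain why each mutation removes about half of the increase and both remove nearly all of it.

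We can conclude that both regions contribute, roughly additively, and together are needed for nearly all the NSUN2-induced m5C signal on plasmid-derived YAP in A549 cells. They are the likely methylated regions. Identifying the exact cytosines, their methylated fraction and their status on endogenous YAP would take a site-resolved method such as targeted bisulfite sequencing.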